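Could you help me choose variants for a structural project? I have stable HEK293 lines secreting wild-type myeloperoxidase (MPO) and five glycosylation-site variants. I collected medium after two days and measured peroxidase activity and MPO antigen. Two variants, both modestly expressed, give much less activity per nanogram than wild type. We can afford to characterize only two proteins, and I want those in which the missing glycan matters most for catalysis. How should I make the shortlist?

Most people would sort by activity per nanogram and take the bottom two. That could select the proteins most damaged in culture. Hydrogen peroxide from cells and illuminated medium permanently inactivates MPO, yet the ELISA still counts it. The loss varies by line and is probably worst in weak expressors, so your order could even be reversed. Stored samples cannot be repaired. Make the shortlist from new cultures grown with catalase.

1. Grow the lines in complete medium, protected from light. Titrate catalase around 0.5 µM, a tolerated starting point rather than a proven optimum, and adopt one dose at which specific activity has leveled off in all six. Include catalase-free cultures and untransfected cells with catalase.

2. Renew the medium and catalase every 24 hours. Keep the two daily harvests separate, or pool them identically.

3. Add 50 nM catalase and 1 mM PMSF at harvest, spin out debris, and store at −80°C.

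4. For weak samples, dilute about 7 mL twofold in pH 7.3 buffer with catalase and bind to 50 µL of SP-Sepharose. Wash with 200 mM NaCl, elute with 1 M NaCl, and dialyze.

5. Capture MPO on high-binding plates coated with 2 µg/mL polyclonal antibody. Wash, then develop with TMB for 30–45 minutes. Washing removes interfering serum and the catalase that would consume the assay's peroxide.

6. Run the ELISA in separate wells, since the activity reaction can destroy antigen.

7. Use one purified MPO standard for both curves, at roughly 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA. Calculate relative specific activity (%) as 100 × active MPO / total MPO.

Confirm that protected wild type approaches the standard, then shortlist variants that remain deficient at saturating catalase. A deficit that vanishes reflects peroxide exposure and gives you no reason to look for a catalytic defect.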